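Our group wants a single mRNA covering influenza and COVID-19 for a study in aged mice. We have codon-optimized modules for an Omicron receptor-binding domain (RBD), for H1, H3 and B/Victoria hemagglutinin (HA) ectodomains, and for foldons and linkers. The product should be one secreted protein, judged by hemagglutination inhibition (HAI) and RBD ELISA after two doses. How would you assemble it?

Modules that swap freely as DNA need not swap freely as protein. Once joined, all but one lose their natural starting point, and a domain that depends on it may never take its proper shape.

That is a possible, unproven explanation for how B/Victoria HA behaves. On limited mouse evidence, putting an antigen ahead of it reduces B HAI, sometimes along with the response to adjacent H3. Surrounding it with foldons and long linkers doesn't cure this. Assemble the parts as you listed them, and you could attribute a weak B response to the animals' age.

Start with the signal peptide and go straight into B HA, then H3 and H1, with RBD at the C-terminus. Between antigens, use a foldon flanked by glycine-rich linkers. Three foldons are workable, and 37 residues after each is a sensible default, though order matters more. Confirm full-length secretion, then compare every strain's HAI with age-matched mice given separately encoded antigens. If fusing RBD costs potency, supply it as a second mRNA, mixed at equal mass with the HA fusion.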